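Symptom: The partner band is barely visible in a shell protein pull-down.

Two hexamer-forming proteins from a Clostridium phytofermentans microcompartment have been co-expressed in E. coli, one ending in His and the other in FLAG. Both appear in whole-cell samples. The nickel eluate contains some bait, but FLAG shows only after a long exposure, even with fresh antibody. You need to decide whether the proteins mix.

**Possible cause:** Tag placement may be hiding association, which longer exposures cannot correct. Synechocystis CcmK4 appears to be clipped when tagged at its C-terminus, and same-end tags weaken its signal with CcmK3. N-terminal His-CcmK4 with C-terminal CcmK3-FLAG works better. That evidence is qualitative, so test your own pair.

**Remedy:**

1. Express each protein alone with a short tag at each end in turn. Note extra bands and insolubility, but keep insoluble versions, which a partner may rescue.
2. Most importantly, co-express all four tag-position combinations side by side. Start with separate T7 promoters and terminators, 37°C, and 0.2 mM IPTG for three to four hours.
3. Include His-tagged plus FLAG-tagged bait to show what efficient mixing looks like.
4. Check each eluate for bait. An aggregating partner can remove it, making a blank lane meaningless.
5. Adopt the layout with plentiful, intact bait and the strongest FLAG band.

If every layout recovers bait without partner while the control works, poor mixing under these conditions becomes a reasonable reading.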